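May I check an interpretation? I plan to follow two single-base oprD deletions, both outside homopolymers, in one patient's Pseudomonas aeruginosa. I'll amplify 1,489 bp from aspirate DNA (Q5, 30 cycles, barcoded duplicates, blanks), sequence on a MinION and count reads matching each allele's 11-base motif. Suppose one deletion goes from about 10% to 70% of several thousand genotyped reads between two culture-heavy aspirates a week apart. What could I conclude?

Going from 10% to 70% is about a 21-fold change in odds, so I am looking for a step that could treat these alleles very differently, and do so differently in the two samples.

Liquefaction, lysis, tubes and cleanup beads should not distinguish sequences differing by one base in 1,489. Q5 should copy them almost equally, and amplification removes native methylation that might confuse basecalling. Barcodes sit far from the sites, and misassignment is normally much too rare. The pore and exact motif matching could recover one allele better or miscall wild type as a deletion, but outside homopolymers I would expect false calls of a few percent at most, as a rough estimate. A constant recovery bias would shift both percentages while leaving the change in odds intact. Random amplification from very few templates is also unlikely with heavy growth and agreeing duplicates.

Extraction does recover DNA from dead cells and biofilm matrix. That could make the reads lag behind the living population, but would more probably soften a rise than invent one this large.

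The suction catheter is the least controlled step, since it samples only some secretions and lineages can occupy different lung regions. That could matter for a claim about the whole lung, although tracheal secretions pool material from several areas. Another aspirate would show whether the shift persists.

I would conclude that this deletion really rose from a minority to the majority of amplifiable oprD copies in the sampled airway population, with the percentages being approximate. A frameshift will probably inactivate OprD and reduce carbapenem susceptibility, especially to imipenem, so selection is the likely explanation if a carbapenem was given that week. The reads alone would not establish that cause, when the mutation arose, or an increase in absolute numbers. Treatment records, quantitative cultures and susceptibility tests on genotyped isolates would fill much of that gap.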